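Fucoidan's job is to reveal how much nanoparticle uptake passes through a macrophage's scavenger receptors, by blocking them. At saturating doses without serum, it can also increase uptake of bare particles, for unknown reasons. The receptors may then seem unimportant.

Smad6 is injected into sea urchin embryos to show which territory the signal BMP controls. Slightly too much also suppresses targets of another signal, Nodal, probably because their machinery is related, and BMP's territory looks too large. In both cases, an inhibitor's second effect is confused with its first.

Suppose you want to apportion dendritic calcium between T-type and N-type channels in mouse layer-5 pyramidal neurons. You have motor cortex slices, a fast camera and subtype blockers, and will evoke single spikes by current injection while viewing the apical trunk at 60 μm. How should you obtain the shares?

You too must infer a part from an inhibitor's overall effect, which a second action can shrink or swell.

| Earlier case | Possible dendritic match | Error |
|---|---|---|
| Extra uptake offsets blockade | N-type block reduces BK potassium channel activation, widening the spike | Share looks small or negative |
| Nodal loss adds to BMP loss | ML218 plus NNC 55-0396 lowers the spike | T-type share probably looks too large |

Subtraction gives a share only when block is selective and the local spike holds its shape. Reports of reshaping vary, so test your preparation. Lowering the dose can make Smad6 selective, but BK coupling follows from blocking the intended target and needs a different remedy.

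- Image voltage at the calcium site with each blocker.
- If the spike is lower, leave the share undecided and try an unrelated drug.
- If it widens early or calcium rises, block BK with 1 μM iberiotoxin, then measure the calcium blocker's additional effect.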